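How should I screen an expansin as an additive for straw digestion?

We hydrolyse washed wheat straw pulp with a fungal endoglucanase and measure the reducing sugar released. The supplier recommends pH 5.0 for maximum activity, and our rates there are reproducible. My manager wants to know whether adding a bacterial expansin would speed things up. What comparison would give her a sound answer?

Best answer: Compare digestion with and without expansin over a range of pH values. An enzyme's optimum can be the very place where the benefit disappears. The cellulose-grafting enzyme HTG, for instance, gains little from the expansin EXLX1 at its optimum of 5.5 but benefits on either side. Whether hydrolases behave likewise is uncertain, so test yours directly.

Try pH 4.0, 4.5, 5.0, 6.0 and 6.5, provided activity stays measurable, and confirm each value in the complete slurry. Run at least triplicates with expansin and with its storage buffer, keeping a little bovine serum albumin (BSA) in both. Sample while sugar release is linear, and subtract inactivated-enzyme blanks.

At each pH, divide the assisted rate by the unassisted rate, and also subtract one from the other. Show your manager the absolute rates too, because a strongly stimulated slow reaction may still trail your current process.

Wherever stimulation appears, confirm that it rises with dose, withstands excess BSA and disappears on a soluble substrate. Expansin by itself should release no sugar.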